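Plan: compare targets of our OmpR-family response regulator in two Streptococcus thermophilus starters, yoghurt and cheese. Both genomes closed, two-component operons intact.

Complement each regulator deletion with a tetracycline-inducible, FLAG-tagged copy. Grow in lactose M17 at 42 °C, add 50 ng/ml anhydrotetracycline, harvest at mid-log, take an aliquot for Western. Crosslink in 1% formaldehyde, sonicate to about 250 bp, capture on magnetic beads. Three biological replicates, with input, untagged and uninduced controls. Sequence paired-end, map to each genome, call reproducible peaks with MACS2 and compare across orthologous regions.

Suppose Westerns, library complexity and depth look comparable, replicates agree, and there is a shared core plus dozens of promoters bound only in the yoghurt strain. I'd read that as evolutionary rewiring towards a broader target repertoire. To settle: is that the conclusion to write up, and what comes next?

Consider what a newly made regulator molecule does after we add anhydrotetracycline. It folds and accumulates, but an OmpR-family protein generally binds DNA well only after phosphorylation encourages it to dimerise. That depends on what its sensor kinase is detecting, and sometimes on acetyl phosphate. Our inducer controls how much protein is present, while the cell decides how much is switched on.

Now put both starters in lactose M17 at 42 °C. They may consume sugar, acidify the broth and experience envelope stress differently, even at the same optical density. When formaldehyde arrives, the regulator could be largely phosphorylated in the yoghurt strain and mostly idle in the cheese strain. A small active pool would fill the strongest sites, while a larger one would also fill weaker sites. We would see a shared core plus extra promoters in only one strain, exactly the proposed result, without any change in the available targets. Results differ between labs, though, on whether unequal phosphorylation really hides sites in one strain.

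Do our controls separate these explanations? Comparable Westerns argue against unequal abundance, but ordinary gels don't resolve phosphorylation. Intact operons show that the signalling parts exist, without showing that they are engaged. Similar depth and complexity make unequal detection unlikely, while input and untagged controls address background and nonspecific capture. Closed genomes and orthologous comparisons deal with missing genes and most mapping problems. The binding difference is therefore probably real, but its cause remains open.

I wouldn't write up rewiring yet, because I think unequal activation is a serious risk, especially with the extra peaks all on one side. I would take two steps. First, compare phosphorylation by Phos-tag Western on rapidly chilled, unboiled samples taken at harvest. Second, repeat the ChIP with the same activated variant in both strains, such as an aspartate-to-glutamate substitution shown to be active at core targets. If the cheese strain gains the missing promoters, activation is the likely explanation. If they remain unbound at comparable core occupancy, rewiring becomes a well-supported reading.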